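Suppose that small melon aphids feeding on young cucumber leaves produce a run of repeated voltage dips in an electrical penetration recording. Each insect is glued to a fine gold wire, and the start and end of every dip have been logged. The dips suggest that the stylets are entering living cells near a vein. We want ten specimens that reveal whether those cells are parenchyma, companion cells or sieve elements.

Each dip arises at the stylet tips, so the tips mark the cell for as long as they stay put. Rapid freezing can hold them there. However, poured nitrogen also pushes, and a push on the aphid tends to unseat it and draw out the marker. We need cooling without that push. A thin blade deflects liquid yet freezes through quickly, so the nitrogen belongs on top and the aphid underneath.

The apparatus follows from this geometry. Inversion must not strain the wire, so anchor it to a contact on a rotatable holder carrying the strapped, attached leaf. Let the aphid take hold of the upturned underside through an access hole, then turn it gently downward, keeping the top exposed. Verify that any feeding signal is undisturbed.

Boiling creates insulating gas, so subcooling should help. Given suitable equipment, freeze the nitrogen under vacuum for several minutes and pour within about 15 seconds of readmitting air. Failing that, try ordinary nitrogen. Pour during a dip while recording, since only the trace establishes what was happening.

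Next, the position must survive fixation. Add powdered dry ice immediately, and sever the leaf into 95% ethanol at −78.5 °C for a minimum of two days. Follow with at least a day at −20 °C and gradual warming inside a foam box.

Because the body usually separates from the embedded stylets, examine every underside in ethanol, using a stereomicroscope and transmitted light. Expose the phloem from above by removing the overlying tissue and xylem, and then cut about 50 mm² around the stylets for staining and confocal microscopy. An assignment needs a waveform continuing to the freeze, visible tips and a recognisable cell. Anything less is uncertain.

Finally, with retention probability p, N specimens take about N/p attempts. Since p is roughly one third to one half, ten require at least 20 to 30 freezes before dissection losses.

This reasoning does not give the size of the advantage, which rests on unquantified experience with thin melon leaves. Assess retention and preservation in a cucumber pilot, especially if the blades are thick.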